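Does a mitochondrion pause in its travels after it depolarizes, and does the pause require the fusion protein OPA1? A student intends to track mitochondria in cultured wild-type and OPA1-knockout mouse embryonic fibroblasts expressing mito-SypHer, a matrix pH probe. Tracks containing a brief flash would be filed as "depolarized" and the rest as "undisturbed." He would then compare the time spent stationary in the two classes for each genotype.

**1. What could end up in the undisturbed class?**

It could contain most of the knockout mitochondria that depolarized. Mouse embryonic fibroblasts without OPA1 depolarize about as often as wild type but show hardly any flashes. Misfiling those tracks would blur a real effect on movement and could make pausing seem to require OPA1.

**2. How can he tell whether his cultures are affected?**

The result is not the same in every laboratory, so he should measure it. He loads 20 nM TMRM, a membrane potential dye, and images it with SypHer at 37°C and about one frame per second. Using TMRM alone, he marks a few dozen sudden, reversible losses per genotype that exceed baseline noise and are not focus shifts. He then looks for a SypHer rise in the same spot, starting within one frame.

**3. What belongs in the final analysis?**

He should give each genotype's depolarizations per cell per minute and the share accompanied by a flash. He should then classify tracks by their TMRM events and compare pausing between those classes.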